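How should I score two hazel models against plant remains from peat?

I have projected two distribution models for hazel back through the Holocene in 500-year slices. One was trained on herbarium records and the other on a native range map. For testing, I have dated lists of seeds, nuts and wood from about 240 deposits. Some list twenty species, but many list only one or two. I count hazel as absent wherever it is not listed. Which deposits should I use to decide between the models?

Best answer: Score both models on every deposit, then rescore with a rising minimum number of identified species to see whether the same model stays ahead. Do not expect the stricter sets to give better discrimination.

Short lists can easily miss hazel, but discarding them also changes where you test. If rich deposits cluster in predicted-suitable country, even those without hazel, you lose easy true negatives along with missed presences. Specificity, the true skill statistic (TSS) and AUC can then fall while sensitivity and precision rise.

1. Set each model's threshold from modern data. Put each record in every slice that its date range overlaps.
2. Separately for presences and absences, compare the shares of poor and rich deposits predicted suitable. A higher share at rich absences means specificity will fall, and a higher share at rich presences means sensitivity will rise. Evidence for this pattern is narrow, so this check matters. If richness is unrelated to suitability, specificity could improve.
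3. Raise the minimum one species at a time to about five or ten, stopping if either class gets scarce. Report counts and prevalence, the fraction with hazel, each time.
4. Tally true positives (a), false positives (b), false negatives (c) and true negatives (d). Calculate sensitivity = a/(a+c), specificity = d/(b+d), TSS = sensitivity + specificity − 1, precision = a/(a+b), Sørensen = 2a/(2a+b+c) and F2 = 5a/(5a+b+4c).
5. Rank the models within each cutoff and see whether the order holds. Falling AUC alone is no failure, and rising prevalence lifts precision, Sørensen and F2 without added skill.
6. Favour sensitivity, F2 and Sørensen, since even long lists give uncertain absences. Catch overprediction by checking modern fit, fossil TSS and AUC, and the scores from predicting hazel everywhere.

Expect modest fossil scores throughout, and confirm that your range map was not drawn from these deposits.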